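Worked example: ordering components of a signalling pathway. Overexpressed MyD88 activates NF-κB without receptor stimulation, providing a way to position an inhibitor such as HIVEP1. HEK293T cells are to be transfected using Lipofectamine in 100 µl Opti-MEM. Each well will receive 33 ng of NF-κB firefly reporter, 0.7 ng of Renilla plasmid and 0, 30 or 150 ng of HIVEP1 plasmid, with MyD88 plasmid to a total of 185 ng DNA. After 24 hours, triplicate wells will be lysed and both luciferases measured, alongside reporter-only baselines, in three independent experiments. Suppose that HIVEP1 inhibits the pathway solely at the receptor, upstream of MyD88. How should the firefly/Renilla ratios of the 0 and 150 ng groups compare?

I'll follow the signal from the DNA onwards. MyD88 plasmid makes MyD88 protein, which activates NF-κB, which drives firefly luciferase. An inhibitor acting only at the receptor is bypassed, so I would expect equal ratios, provided that both groups make the same amount of MyD88.

Do they? The reporters take up 33.7 ng of the 185 ng, leaving 151.3 ng. With no HIVEP1, all of that is MyD88 plasmid. With 30 ng of HIVEP1, it is 121.3 ng, and with 150 ng, only 1.3 ng remains. Using the activator as the filler has cut its dose about 116-fold.

Could saturation hide that? It might hide the step from 151 to 121 ng, but 1.3 ng would have to give nearly maximal activation for the extreme groups to match. That is unlikely, particularly as MyD88 signals by concentration-dependent assembly. Renilla cannot correct the difference, since its plasmid dose stays constant.

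I also wonder whether HIVEP1 expression could compete for transcription and translation, reducing MyD88 production further. It could, but with total DNA fixed I'd expect that to be minor beside a hundredfold change in template.

So the 150 ng group should have a markedly lower firefly/Renilla ratio, probably severalfold or more, though perhaps still above the reporter-only baseline. That would falsely suggest inhibition at or below MyD88. I would fix MyD88 at one non-saturating dose, make up the total with empty vector, and check MyD88 protein by blot. Only then should receptor-level inhibition give roughly equal ratios.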